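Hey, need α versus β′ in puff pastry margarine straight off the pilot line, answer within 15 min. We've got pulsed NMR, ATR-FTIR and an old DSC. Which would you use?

I'd use the pulsed NMR, provided you can get the raw decay as well as the solid fat number. It measures the bulk sample in about a minute, and water and oil both fall into the slow tail.

Core the margarine into a tube already at line exit temperature, hold it there and measure immediately, skipping the usual melting and tempering. Record the first 100 µs or so, with 4 to 8 scans about 6 s apart. The α form gives a smooth, bell-shaped decay, while β′ falls faster with a dip or shoulder, as does β. Repeat at 5 and 10 minutes, noting the time since sampling, because α can convert within minutes.

For approximate percentages, fit against references recorded beforehand: the fat blend freshly quenched for α, and matured margarine for β′. Without those, report only a trend. Avoid a free fit with one function per form, since the α term can absorb β′ signal and report α that isn't there.

If your NMR only gives solids, use ATR-FTIR with the crystal at sample temperature and minimal pressure. Look for a single band near 720 cm⁻¹ for α and a doublet near 719 and 727 cm⁻¹ for β′. Oil and water overlap there, so treat it as qualitative.

I'd skip the DSC, since α transforms during loading and heating.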